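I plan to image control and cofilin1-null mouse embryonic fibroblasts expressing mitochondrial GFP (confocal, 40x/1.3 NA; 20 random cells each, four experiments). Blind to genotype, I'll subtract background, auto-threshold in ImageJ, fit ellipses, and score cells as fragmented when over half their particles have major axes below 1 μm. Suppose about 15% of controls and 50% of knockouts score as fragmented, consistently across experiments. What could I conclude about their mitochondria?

Let's start with what we are measuring. A 1.3 NA objective resolves roughly 0.25 μm laterally, so with suitable pixel sampling we can distinguish submicron dots from tubules several microns long. We have 80 cells per genotype, with about 12 controls and 40 knockouts scoring as fragmented.

Could our two cut-offs manufacture that difference? If many cells sat just below the halfway mark, a modest shortening could tip them over and look dramatic. But we apply the same rule to both genotypes, so a reproducible 35-point gap still requires a shift in the distribution of particle lengths. The cut-offs can exaggerate or understate the size of that shift, but they cannot create it. We can see its size by plotting each cell's fraction of short particles and median length from the measurements we already have.

Next we ask whether segmentation errors really cancel, because blinding does not make the cells optically identical. Losing cofilin1 changes actin and cell spreading, and GFP brightness might differ too. Dim tubules can break into pieces on thresholding, and tubules crossing the focal plane can look like dots. To explain our result, these errors would have to misclassify about four in ten otherwise normal knockout cells. That is a lot for a bright mitochondrial marker in thin, adherent fibroblasts, especially when automatic thresholding compensates for much of the brightness variation. Laying a few masks over the raw images would readily expose a failure that large.

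We can therefore conclude that cofilin1-null cells have more fragmented mitochondria, with a shift towards short particles and roughly three times as many cells meeting our definition. The score alone does not give mitochondrial number or total mass, and it leaves open whether fission has increased or fusion has decreased, and whether cofilin1 acts directly.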